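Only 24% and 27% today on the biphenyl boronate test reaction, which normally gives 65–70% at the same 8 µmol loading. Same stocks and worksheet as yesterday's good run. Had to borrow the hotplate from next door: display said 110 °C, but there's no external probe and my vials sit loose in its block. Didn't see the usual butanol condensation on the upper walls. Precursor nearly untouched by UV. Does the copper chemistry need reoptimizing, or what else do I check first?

Don't reoptimize yet. Your reactions were most likely too cold. The display reports the plate's internal temperature, and loose vials can run tens of degrees below that. The missing condensation and nearly untouched precursor both fit, since a properly heated copper reaction usually consumes some boronate through side reactions.

1. Measure the temperature inside a vial. Put a thermocouple in a dummy vial containing your usual volume of DMA or silicone oil, and place it in the same well. Note both the final temperature and the time taken to reach it, because slow warming can use up much of a short reaction.

2. Fix the heat transfer. Use a snug block or a stirred oil bath, with the reaction liquid below the bath surface. Preheat for 15 to 20 minutes and confirm 110 °C with an independent thermometer. Simply turning up the plate leaves loose vials heating unevenly.

3. Repeat in duplicate with the same stocks, 8 µmol loading and reaction time. A return to 65 to 70% settles it. If you still have an unquenched portion of today's mixture with enough activity, heat it properly and repeat the TLC. A rise supports underheating, although no rise doesn't exclude it.

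If conversion stays low at a verified temperature, check the fluoride preparation next, especially if you dried it on the same hotplate. Residual water would also suppress labeling, so repeat any drying step with verified heating. After that, confirm that the vials had their usual air headspace, then make fresh copper stock in dry solvent.

Keep the dummy vial beside your reactions while you are using borrowed equipment, and record its reading on the worksheet.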